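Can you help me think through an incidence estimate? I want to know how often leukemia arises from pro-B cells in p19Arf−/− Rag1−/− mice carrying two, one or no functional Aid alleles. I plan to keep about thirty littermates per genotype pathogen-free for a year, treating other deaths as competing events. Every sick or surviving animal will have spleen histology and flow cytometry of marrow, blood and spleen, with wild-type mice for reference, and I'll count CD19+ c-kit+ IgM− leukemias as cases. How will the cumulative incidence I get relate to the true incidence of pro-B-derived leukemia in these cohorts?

RAG1 is essential for the DNA cleavage that starts V(D)J recombination. Without it, B cells cannot assemble a heavy chain or signal through a pre-B-cell receptor, and they arrest at the CD19+ c-kit+ IgM− pro-B stage. Your case definition matches that population, while histology and flow cytometry of blood and spleen distinguish leukemia from the ordinary accumulation of arrested cells in marrow.

Could a few cells slip through, mature and produce tumors that you misclassify? That would need residual recombinase activity. Leakiness is a feature of Prkdc scid mice and hypomorphic Rag alleles, whereas a Rag1 null gives a complete block. Neither losing p19Arf nor changing Aid dosage supplies the missing enzyme. A mature B-cell tumor would also typically be c-kit-negative and carry surface immunoglobulin, so this route will not measurably inflate your counts.

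Treating other deaths as competing events is appropriate, especially as Arf-null mice develop sarcomas and other tumors. Examining all survivors also captures leukemias that have not yet caused illness, which enter the count at twelve months.

Your cumulative incidence should therefore be a sound estimate of the true one-year incidence of pro-B-derived leukemia in each genotype, differing mainly by sampling error. Report Aalen–Johansen estimates with 95% confidence intervals, which with thirty mice will be roughly ±18 percentage points at an incidence near 50%, and compare genotypes with Gray's test.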